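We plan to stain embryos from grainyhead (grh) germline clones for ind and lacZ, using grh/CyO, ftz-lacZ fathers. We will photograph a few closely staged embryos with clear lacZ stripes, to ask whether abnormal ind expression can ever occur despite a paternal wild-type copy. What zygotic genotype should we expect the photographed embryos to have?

**Best answer:** You are trusting a stock tool in an unusual setting, where its own limitations can masquerade as biology. The reference strain of Gardnerella vaginalis, for instance, makes its species seem unable to produce formate, probably because of a private mutation.

Your reporter can give false negatives too. Without maternal grh, ftz-lacZ may go undetected, possibly because Grh supports ftz expression. Anyone calling stripeless embryos zygotic nulls could overcount them up to twofold.

That error requires an inference from absent staining, however, and you make none. Some carriers may well stay blank, but an embryo cannot make lacZ stripes without inheriting the reporter. Nor are you estimating a frequency. Expect the striped embryos to be grh/CyO, with a paternal wild-type copy, and score ind in them as planned.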